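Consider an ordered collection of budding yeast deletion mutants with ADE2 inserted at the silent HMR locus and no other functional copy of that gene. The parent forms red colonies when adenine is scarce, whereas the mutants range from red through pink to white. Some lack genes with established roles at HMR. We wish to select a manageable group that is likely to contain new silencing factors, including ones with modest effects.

Start with what produces the colour. Silencing ADE2, like silencing ade6+ in fission yeast, blocks adenine synthesis, so a precursor accumulates and forms red pigment. Full derepression removes the block, giving both white colonies and growth without adenine. Either readout should therefore find severe defects.

Partial derepression gives pink colonies. However, reduced precursor supply or altered pigment storage could do the same while leaving the block intact. Those mutants should still grow poorly without adenine. Because true silencing mutants are rare, even occasional pigment effects could dominate the pink class.

It follows that growth should set the shortlist. Pin onto adenine-free medium, with a supplemented copy to flag sickness, and incubate until a known mild mutant separates from the parent. Classify growth as strong, intermediate, slightly increased or parental. Keep the first two classes whole, with no colour condition or allowance.

At fission yeast pericentromeres, expect roughly fourfold better enrichment for known genes from intermediate growth than from intermediate colour. Evidence is sparse, the pigment explanation is untested, and HMR may differ. Calculate known silencing genes divided by total strains for every class of both readouts before committing to the cutoff.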